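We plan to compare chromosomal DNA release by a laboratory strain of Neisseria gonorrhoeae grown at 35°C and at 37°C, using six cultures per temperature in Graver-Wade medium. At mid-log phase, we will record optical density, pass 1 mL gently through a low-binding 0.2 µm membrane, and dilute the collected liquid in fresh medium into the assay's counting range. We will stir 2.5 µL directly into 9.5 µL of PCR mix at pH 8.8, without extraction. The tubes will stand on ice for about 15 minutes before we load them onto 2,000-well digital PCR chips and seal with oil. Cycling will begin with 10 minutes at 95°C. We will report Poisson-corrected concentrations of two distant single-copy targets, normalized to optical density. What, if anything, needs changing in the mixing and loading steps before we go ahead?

The main thing we should ask is whether 15 minutes in cold, alkaline PCR mix could change the number of countable DNA particles. Gonococci autolyze readily at alkaline pH and carry several chromosome copies. A cell lysing before partitioning could therefore scatter its copies among wells, whereas one lysing after sealing would count once.

But we filter before mixing, and a 0.2 µm membrane should retain intact gonococci. That leaves essentially no cells for the mix to lyse, and gentle filtration limits breakage on the membrane.

Vesicles can pass through, so could they do something similar? They would have to carry multiple copies of the same locus often enough to matter, which seems unlikely. The initial 95°C step should expose any enclosed DNA. Likewise, two distant targets on one long molecule still give one copy each, since we calculate their concentrations separately.

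Could we lose DNA while waiting? A secreted nuclease could pass the filter and use the mix's magnesium. However, the DNA has already been with that enzyme in warm culture, and it is now diluted and on ice. Occasional cuts, including any from stirring, matter only if they fall within a short amplicon. The cold also limits stray polymerase activity.

That leaves the medium, which makes up 2.5 ÷ (2.5 + 9.5), or about 21%, of the reaction. Its salts could affect amplification, but dilution in fresh medium gives both temperature groups nearly the same background. Endpoint counting also tolerates modest losses of efficiency, and we are already diluting into the chip's counting range.

We can keep the mixing and loading steps as written. We can be fairly confident that the counts will reflect the chromosomal DNA already present in each filtrate.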